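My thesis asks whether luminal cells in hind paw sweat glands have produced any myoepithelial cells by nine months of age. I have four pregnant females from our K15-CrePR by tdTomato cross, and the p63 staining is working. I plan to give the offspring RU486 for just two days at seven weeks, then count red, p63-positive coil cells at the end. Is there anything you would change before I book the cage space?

Dose those litters daily from postnatal day 5 through 9, and then simply age them to nine months. K15 seems less selective in mature glands, where even your two-day pulse would label long-lived myoepithelial cells directly. You would find red, p63-positive cells without any change of fate.

The early window has a mixed record between labs, and tdTomato is sensitive, so examine some littermates at day 22. Commit to the long chase only if luminal labeling clearly beats vehicle controls and virtually none of the red coil cells express p63.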